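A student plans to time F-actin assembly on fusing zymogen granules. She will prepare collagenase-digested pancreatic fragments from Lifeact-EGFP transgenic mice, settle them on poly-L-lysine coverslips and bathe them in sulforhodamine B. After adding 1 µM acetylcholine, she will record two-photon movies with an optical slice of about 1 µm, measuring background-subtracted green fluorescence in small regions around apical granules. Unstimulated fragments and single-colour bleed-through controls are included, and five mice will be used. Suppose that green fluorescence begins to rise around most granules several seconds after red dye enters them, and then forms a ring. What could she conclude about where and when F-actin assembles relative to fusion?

Sulforhodamine B stays outside cells and enters a granule once a fusion pore connects it to the lumen, so red filling gives each granule its own time zero. Lifeact-EGFP accumulates on filaments, so a local green rise reports added F-actin.

One concern is that the delay could reflect slow reporting. Lifeact is already fluorescent, diffuses through the cytoplasm and binds filaments in roughly a second or less, so it is unlikely to hide an existing coat for several seconds. Any delay in dye entry would make fusion appear later, shortening the observed gap. A few filaments could precede fusion undetected, but a substantial coat would be visible.

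Another concern is that the bright apical actin web could drift into the measurement region. Zymogen granules are roughly 1 µm across, comparable to the optical slice, so some contamination is plausible. However, movement would not repeatedly produce rings that follow the outlines of newly filled granules. Bleed-through would appear together with the red signal and fill the granule's centre, and the single-colour controls address it directly.

She could conclude that, under these conditions, F-actin coats assemble around individual fused granules, becoming detectable several seconds after the fusion pore opens. The coat is therefore a post-fusion structure at most granules. The movies alone would not establish its function, or whether its filaments are newly nucleated on the granule or extend from the neighbouring cortex.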